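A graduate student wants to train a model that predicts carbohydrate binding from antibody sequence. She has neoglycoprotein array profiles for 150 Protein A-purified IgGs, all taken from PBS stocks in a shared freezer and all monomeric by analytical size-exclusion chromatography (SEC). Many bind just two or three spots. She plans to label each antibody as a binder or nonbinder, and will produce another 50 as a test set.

**1. Why should she wait before assigning labels?**

IgG frozen without a stabilizer can gain binding to particular spots, probably by aggregating or partly unfolding. Acid elution can do likewise. The result resembles true specificity, and analytical SEC can look normal throughout. Her model could learn which antibodies are easily damaged. Adding stabilizer now is not known to undo this.

**2. How should she prepare the new antibodies?**

The decisive step is protection before the first freeze. She should minimize acid exposure, follow with preparative SEC where possible, measure concentration, and set aside unfrozen material for early profiling. Next she adds either one volume of 1 M trehalose to four of antibody (0.2 M final) or one volume of 10% bovine serum albumin (BSA) to nine (1% final), multiplying the concentration by 0.8 or 0.9, respectively.

BSA suits binding buffers that already contain it, but disrupts absorbance readings, SEC and labeling. Trehalose avoids this, although competition with glucose-binding antibodies is untested, so for those she should use BSA or compare both. She then quickly freezes 20 µL aliquots, stores them at −80 °C, and thaws each once in water. An antibody to a known protein undergoes identical treatment.

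**3. How should she decide which labels to trust?**

She should use the array itself. Dinitrophenylated BSA and a Kdo trisaccharide warn of freezing damage. Acid damage can also affect highly charged glycosaminoglycans and a galactose disaccharide on a particular linker. Because the freezing evidence covers few antibodies and one platform, she should map her own vulnerable spots with fresh and deliberately stressed control antibody.

Signals that follow charge, need one linker or occur in the control are suspect, whereas binding across related glycans is more credible. Antibodies binding only vulnerable spots should stay out of training, even at the cost of losing a real binder. She should retest important ones after preparative SEC or fresh expression, and verify positives by an independent assay.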